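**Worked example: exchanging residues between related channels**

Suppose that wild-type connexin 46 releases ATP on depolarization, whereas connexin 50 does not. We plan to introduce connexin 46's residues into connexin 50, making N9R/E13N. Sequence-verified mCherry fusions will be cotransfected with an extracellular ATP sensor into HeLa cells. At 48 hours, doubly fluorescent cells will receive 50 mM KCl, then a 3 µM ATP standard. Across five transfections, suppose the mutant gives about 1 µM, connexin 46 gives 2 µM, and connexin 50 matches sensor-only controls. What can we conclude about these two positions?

Let's line up the results: connexin 50 gives background, the double mutant gives 1 µM, and connexin 46 gives 2 µM. We have gained a function, which is hard to do by merely damaging a protein, and the sensor-only cells show that KCl alone does not produce the signal.

Could the mutations just deliver more channels to the surface? For that to explain everything, wild-type connexin 50 would have to pass ATP but be so scarce at the membrane that we detect nothing. It is known to reach the surface and form functional hemichannels, so that is unlikely, and we can check its mCherry localization. A twofold difference in surface expression is quite plausible, though, so we cannot say the mutant has half the permeability of connexin 46.

What about gating? These N-terminal residues line the pore entrance and also influence voltage sensing, so altered opening could contribute. Still, adding a positive charge and removing a negative one is just what should help anionic ATP through.

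We can conclude that N9R and E13N together are sufficient to confer depolarization-evoked ATP release on connexin 50, most likely by changing pore selectivity. We have not shown that both are needed, or that they explain the whole difference between the connexins. Single mutants would test the first point.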